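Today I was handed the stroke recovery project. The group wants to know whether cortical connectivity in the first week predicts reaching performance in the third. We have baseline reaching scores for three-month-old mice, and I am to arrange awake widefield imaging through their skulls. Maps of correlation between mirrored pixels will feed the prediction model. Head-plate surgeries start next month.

My model needs the same pixel pairs across mice, so its quality starts with the window. Ordinary cyanoacrylate or methacrylate would set while I worked and could leave permanent blind patches. Each patch also eliminates its mirror location, and different patches in different mice would steadily shrink the shared map.

I will use NOA61, which stays fluid until I turn on the UV. After giving the plate glue ten minutes, I will put a small central drop on the bone, lay down a 10 mm coverslip, and feed adhesive into the gaps. My main job is removing every bubble under the microscope before curing. Then I will cover the eyes and cure just until solid, using a time established on a spare drop.

Clearing is tempting, but urea/detergent usually gives way to clouding, which I might mistake for lost connectivity. EDTA would buy no measurable visibility.

The evidence is thin and other groups' outcomes vary, so I will photograph practice windows weekly first. Any obscured pixels and their partners will stay out of the model.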